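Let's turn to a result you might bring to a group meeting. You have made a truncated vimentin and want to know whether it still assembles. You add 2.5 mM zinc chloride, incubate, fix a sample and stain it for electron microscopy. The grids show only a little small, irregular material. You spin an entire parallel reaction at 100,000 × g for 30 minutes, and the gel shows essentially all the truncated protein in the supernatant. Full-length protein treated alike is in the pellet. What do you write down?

You write that the truncated protein does not form sedimentable assemblies under these conditions. The straightforward reading of the micrographs holds.

When would we hesitate over that reading? Zinc can gather vimentin into bundles so large that you can see them by light microscopy, and yet hardly any turn up on a grid. The warning sign is a nearly empty grid together with protein in the pellet. Then you would assemble the sample on a slide and view it, unwashed, by differential interference contrast.

But look at where your truncated protein went. It stayed in the supernatant. Large bundles would have come down in that spin, and the full-length control tells you that both the zinc and the centrifuge did their jobs. There is no mass of bundles for the grid to have missed.

So carry on as usual. Present the mutant's micrographs beside the gel, repeat with an independent preparation, and state the zinc concentration and incubation time. If you also want to know whether it forms ordinary filaments, add 150 mM NaCl and make another grid.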